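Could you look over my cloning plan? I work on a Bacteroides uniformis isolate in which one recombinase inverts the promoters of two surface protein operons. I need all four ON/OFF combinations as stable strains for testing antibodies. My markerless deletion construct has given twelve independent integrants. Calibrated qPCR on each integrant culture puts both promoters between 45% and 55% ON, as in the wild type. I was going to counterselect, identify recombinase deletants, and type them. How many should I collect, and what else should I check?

The usual route is to delete the recombinase and screen the deletants, and its weakness is that it only captures orientations already present. When a promoter points overwhelmingly one way, or every colony descends from a skewed integrant, the same combination keeps coming back. That is when it pays to restore the enzyme on a replicating plasmid and then cure it.

Your promoters are each about half ON, including in the very cultures you will resolve. You have no such bias to overcome, so go ahead as planned.

1. Counterselect the twelve integrants separately and record which one each colony came from.
2. Identify true deletants by PCR across the gene, since resolution can also restore the wild-type allele. Confirm that the vector is gone.
3. Collect about two deletants per integrant. If the switches are independent, each combination should make up about a quarter. Finding a particular one with 95% probability takes ln(0.05)/ln(0.75), or 11 independent clones, and about 16 gives similar odds of finding all four. Twenty-four allows some margin for relatedness and duplicates.
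4. Test both orientations of both promoters in each clone, with wild-type DNA as a positive control. Your qPCR measures the switches separately, so this batch also shows whether they tend to move together. If one class is short, use its observed frequency p in ln(0.05)/ln(1 − p) to size the next batch.
5. Restreak and save several isolates per combination, from different integrants.
6. Passage and retype them. Each promoter should keep one orientation, and a returning second band suggests a mixed stock or another recombinase.
7. Sequence the switches, because the number of inverted repeats can differ and may alter expression.

Before interpreting antibody signals, measure both operons' transcripts in every combination, since one locus can affect the other. Check settling too if you normalize samples by optical density.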